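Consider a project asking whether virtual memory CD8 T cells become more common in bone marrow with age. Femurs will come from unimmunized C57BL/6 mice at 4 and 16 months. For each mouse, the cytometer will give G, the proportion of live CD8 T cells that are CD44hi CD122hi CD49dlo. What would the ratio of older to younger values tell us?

Every cell with those markers contributes to G. In the spleen of this strain, that includes Ly49+ and Ly49− populations with different age courses. So write G = P + N, where P and N are their respective frequencies.

Define f = P/G. Then N = G × (1 − f), and comparing an older mouse with a younger one gives:

N(older)/N(younger) = [G(older)/G(younger)] × [(1 − f(older))/(1 − f(younger))].

The ratio of G values thus equals the Ly49− ratio only when f is the same at both ages. If f rises, G overstates the Ly49− fold change, and if f falls, G understates it. Adding more mice cannot supply the missing factor, which has to be measured.

The effect has not been established in marrow, and even spleen results differ between labs. Stain marrow from a few mice per age with anti-Ly49 clone 14B11 in an unshared channel, calculate N for each, and compare the group ratios for N and G. If they are close, continue with G. If they diverge enough to matter, measure f in every animal and report P, N and G.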